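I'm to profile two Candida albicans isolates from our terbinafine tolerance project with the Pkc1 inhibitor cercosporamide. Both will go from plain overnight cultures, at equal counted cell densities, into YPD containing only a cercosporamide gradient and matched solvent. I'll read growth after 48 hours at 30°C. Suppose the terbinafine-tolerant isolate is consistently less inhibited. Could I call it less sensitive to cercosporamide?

Unequal inocula would be the usual objection, but the cells will be counted.

A weak response to an inhibitor does make me pause, because another drug in the culture can mask its effect. With terbinafine present, cercosporamide can miss Pkc1's contribution, probably because of an inactivating interaction, and that experiment calls for staurosporine.

But such interference takes two compounds. Terbinafine appears in the project's title and the isolate's description, and in neither the overnight cultures nor the wells. The straightforward reading therefore holds.

I'll keep cercosporamide, divide each blank-corrected reading by that isolate's solvent control, and compare the curves. If they separate reproducibly, I'll report that the tolerant isolate is less sensitive to cercosporamide under these conditions.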